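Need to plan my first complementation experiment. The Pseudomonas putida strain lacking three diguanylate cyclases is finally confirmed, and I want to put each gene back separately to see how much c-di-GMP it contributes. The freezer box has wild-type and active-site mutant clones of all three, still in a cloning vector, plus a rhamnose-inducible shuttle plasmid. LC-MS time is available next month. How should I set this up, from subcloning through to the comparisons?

Move all six inserts into the rhamnose plasmid with the same ribosome binding site and, ideally, the same small C-terminal tag. Check that the plasmid carries rhaS and rhaR, sequence the constructs, and electroporate them into the triple mutant. Add empty vector in both the mutant and its parent, giving eight strains. Allow two weeks.

Next, pilot induction with 0, 0.02 and 0.2% rhamnose for three to four hours at 30 °C. Choose the lowest dose giving detectable protein without slowed growth or heavy clumping, and confirm by Western blot that each active-site mutant matches its partner. If possible, send a pilot extract, since the knockout may fall below the quantification limit, although its remaining cyclases could keep it near the parent's level.

For the main experiment, grow and induce all eight on three or four separate days and harvest at matched density. Quickly pellet about 5 mL cold, extract with 2:2:1 acetonitrile/methanol/water containing labeled internal standard, and normalize to total protein, because clumping makes OD unreliable.

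Compare each wild-type gene with the empty-vector knockout for its effect, with its active-site mutant for dependence on catalysis, and with the parent for extent of rescue, using ANOVA on log values. Keep empty vector as the baseline, because a dead cyclase may itself lower c-di-GMP and exaggerate the rise. That doesn't hold everywhere, so check each active-site mutant against empty vector. Plasmid expression shows what each enzyme can produce, so for its native contribution, follow up with a single deletion or a mini-Tn7 copy under its own promoter.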